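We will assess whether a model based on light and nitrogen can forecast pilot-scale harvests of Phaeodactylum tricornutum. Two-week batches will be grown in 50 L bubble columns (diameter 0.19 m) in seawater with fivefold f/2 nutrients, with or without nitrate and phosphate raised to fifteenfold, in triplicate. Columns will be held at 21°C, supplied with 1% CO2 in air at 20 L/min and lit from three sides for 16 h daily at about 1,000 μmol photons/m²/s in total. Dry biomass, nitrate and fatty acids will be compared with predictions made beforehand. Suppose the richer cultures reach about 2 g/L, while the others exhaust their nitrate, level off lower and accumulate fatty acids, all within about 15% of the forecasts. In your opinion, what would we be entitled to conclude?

Dense cultures can outrun their CO2 supply, so the carbon budget deserves checking. Reaching 2 g/L in 50 L fixes roughly 50 g of carbon, averaging 4 g daily and perhaps peaking at 10 g. The gas delivers roughly 100 g during each light period. Only about a tenth need dissolve at peak demand, which a vigorously sparged column nearly 1.8 m deep should readily achieve. Carbon limitation is therefore unlikely, especially as the poorer cultures stop at lower biomass on the same gas supply, with nitrate exhausted.

You may conclude that the model forecasts biomass, nitrate use and fatty acid accumulation to about 15% in these columns under both nutrient regimes. Making the predictions beforehand makes this a sound validation.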